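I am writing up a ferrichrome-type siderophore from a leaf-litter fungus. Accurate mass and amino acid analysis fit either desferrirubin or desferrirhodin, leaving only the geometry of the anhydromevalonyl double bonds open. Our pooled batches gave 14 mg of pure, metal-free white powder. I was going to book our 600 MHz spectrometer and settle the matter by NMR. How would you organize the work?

Your 14 mg of metal-free powder makes NMR the right choice. Geometry becomes awkward when only a trace of the ferric complex is available. Paramagnetic iron broadens NMR signals, and the isomeric complexes also fragment similarly, so one then removes the metal and relies on MS/MS of the ligand. You have ample material and no iron to remove, so keep to your plan.

1. Dissolve about 5 mg in 0.6 mL of deuterated DMSO. Use acid-washed glassware and a plastic spatula, since hydroxamates readily pick up iron.

2. Record a proton spectrum and check that the lines are sharp. Locate the vinyl, methyl and methylene signals of the side chains.

3. Collect COSY, HSQC and HMBC spectra to connect these signals within each acyl group. Expect some overlap among the three chains.

4. Record a ROESY spectrum with a mixing time of about 250 ms. This is the deciding measurement, and it is safer than NOESY because ordinary NOEs can approach zero for molecules near 1,000 Da.

5. See which group lies beside each vinyl proton. A strong correlation to the allylic methylene indicates trans (E), as in desferrirubin. A strong correlation to the methyl indicates cis (Z), as in desferrirhodin.

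6. Cross-check the methyl carbon shift. It should lie in the high teens in ppm for trans and in the middle twenties for cis.

7. Integrate the vinyl signals to account for all three chains. If both geometries appear, recheck the chromatographic purity to distinguish a mixture of compounds from one molecule with unlike chains.

Report the geometry as determined by NMR, and include the shifts and the deciding correlations. You need neither chemical degradation nor a fragmentation experiment to complete the assignment.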